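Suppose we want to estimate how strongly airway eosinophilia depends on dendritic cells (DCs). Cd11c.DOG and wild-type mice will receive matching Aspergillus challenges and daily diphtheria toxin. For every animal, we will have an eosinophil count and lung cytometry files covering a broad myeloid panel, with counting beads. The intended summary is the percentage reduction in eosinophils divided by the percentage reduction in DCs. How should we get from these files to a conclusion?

Start with what the denominator counts. Once macrophages are removed using MerTK and Siglec-F, the MHCII+CD11c+ total is

T = A + B + I + R,

where A is XCR1+ cDC1s, B is Mgl2+ cDC2s, I is CD64+ inflammatory DCs and R is the remainder, gated without overlap. Subtracting the mean of the challenged, toxin-treated wild types gives

ΔT = ΔA + ΔB + ΔI + ΔR.

With daily toxin in this model, ΔA and ΔB are negative, but a positive ΔI offsets them. The apparent DC reduction is therefore around zero or even negative. Eosinophils still fall, so the proposed ratio is meaningless and could suggest that their decline has nothing to do with DCs.

A sum cannot reveal its terms, so measure each one. Calculate every subset's change as 100 × (transgenic mean / control mean − 1), and show numbers and proportions beside T.

Since these populations change together, and alveolar macrophages fall too, no single term can be credited with the eosinophil effect. Drop the ratio, and report that effect alongside the conventional losses and the CD64+ gain.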